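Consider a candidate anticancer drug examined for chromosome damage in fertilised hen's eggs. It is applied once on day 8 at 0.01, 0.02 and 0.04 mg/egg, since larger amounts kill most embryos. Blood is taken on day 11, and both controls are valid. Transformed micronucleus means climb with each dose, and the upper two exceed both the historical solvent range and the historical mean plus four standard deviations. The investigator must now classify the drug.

Micronuclei form when dividing blood cells leave chromosomes or fragments outside the nucleus, and they are scored only in surviving embryos. A compound that kills below 1 mg/egg can therefore look inactive because an effective dose is never reached. Such negatives need retesting with one day-9 application at newly determined doses.

This drug, however, raised the counts at doses the embryos survived, so toxicity has not hidden its effect. The increase is dose-dependent and passes the historical thresholds in a valid run. Classify it as positive from the day-8 data, without retesting.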